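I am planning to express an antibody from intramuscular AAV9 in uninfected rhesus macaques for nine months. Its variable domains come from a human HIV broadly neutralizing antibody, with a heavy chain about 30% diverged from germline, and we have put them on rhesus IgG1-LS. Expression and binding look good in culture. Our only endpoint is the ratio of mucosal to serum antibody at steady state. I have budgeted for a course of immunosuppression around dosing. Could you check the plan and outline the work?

Keep that course in the budget. Precautions against anti-drug antibodies (ADA) can be excessive when the poor record of vectored HIV antibodies is applied to a lightly mutated antibody, such as an ordinary mouse monoclonal on rhesus constant regions. Yours is itself a heavily mutated HIV antibody, so that record is the appropriate guide. Expect a substantial risk of losing expression within weeks, and proceed as you intended.

1. Screen the animals for AAV9 neutralizing antibodies and enroll those that are negative. Bank baseline serum and mucosal samples for assay backgrounds.
2. Retain the rhesus constant regions. Include miR-142 target sites to reduce expression in antigen-presenting cells, without assuming that they will suffice.
3. Confirm the titer and purity of the final vector lot, and verify that its product still binds.
4. Agree on the drug, duration, and stopping rules with your veterinarian. Have coverage in place at injection and through the early rise in expression, with blood counts and chemistry for safety.
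5. Inject every animal with the same weight-adjusted dose and distribution of muscle sites.
6. Measure serum antibody and ADA weekly at first, then every two to four weeks. Use an ADA assay that tolerates circulating antibody, and return to weekly sampling during drug withdrawal, when a delayed response may emerge.
7. Once the drug has washed out and serum levels are stable, collect paired serum and mucosal samples. Exclude blood-contaminated secretions, normalize the expressed antibody to total IgG in each fluid, and divide the mucosal value by the serum value.

Allow for some animals losing expression despite treatment, and report them separately, because a ratio taken during rapid clearance does not represent steady state. Since you are measuring antibody distribution after washout, temporary effects on lymphocytes are an acceptable cost.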